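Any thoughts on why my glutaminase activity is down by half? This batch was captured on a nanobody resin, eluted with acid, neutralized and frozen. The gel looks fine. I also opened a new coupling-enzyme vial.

My best bet is acid damage during elution, since glutaminase needs its native oligomer and an SDS gel won't reveal misfolding. Check the new vial first, though, because that's quickest.

1. If a previously good batch still reads normally with the new vial, blame the prep. Elute straight into 1 M Tris pH 8.5 (about a tenth volume), or avoid acid by using competing peptide or protease cleavage.
2. If doubling the coupling enzyme raises the rate, it's limiting. Add more or replace it, and confirm with glutamate alone.
3. Freezing may have added to the loss. Compare fresh and thawed portions next time, and snap-freeze single-use aliquots in 10% glycerol.

Spin the thawed sample and remeasure protein before comparing. For mammalian glutaminase, keep phosphate constant, since it strongly activates the enzyme.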